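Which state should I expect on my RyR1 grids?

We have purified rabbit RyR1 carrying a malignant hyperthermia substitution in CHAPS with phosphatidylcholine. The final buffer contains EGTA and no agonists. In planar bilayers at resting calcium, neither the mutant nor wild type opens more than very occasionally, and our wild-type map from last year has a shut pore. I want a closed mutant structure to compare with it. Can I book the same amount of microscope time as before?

Best answer: The usual approach is to predict the grid from resting recordings, but that treats the preparation as neutral. CHAPS with lipid can favor opening, so a mutant with weakened closed-state contacts may freeze mostly open while wild type stays shut. Your recordings hide this difference because both channels barely open.

First, record both under mild stimulation, such as 2 mM ATP at 40 nM free calcium. If the mutant opens much more, plan for a possible open majority.

Next, prepare wild type with identical detergent, buffer, grid support and processing. Classify a pilot of each, assigning states from the inner helices and gate radius. Book N/(p × f) micrographs, where N is the particles required, p is usable particles per micrograph and f is the closed fraction, and allow extra for the mutant. If no closed class appears, try calcium-free calmodulin in both samples.

The evidence rests on one mutation, and detergent is only the probable cause. Check that open fractions rank like your stimulated recordings, and never report them as physiological open probabilities.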